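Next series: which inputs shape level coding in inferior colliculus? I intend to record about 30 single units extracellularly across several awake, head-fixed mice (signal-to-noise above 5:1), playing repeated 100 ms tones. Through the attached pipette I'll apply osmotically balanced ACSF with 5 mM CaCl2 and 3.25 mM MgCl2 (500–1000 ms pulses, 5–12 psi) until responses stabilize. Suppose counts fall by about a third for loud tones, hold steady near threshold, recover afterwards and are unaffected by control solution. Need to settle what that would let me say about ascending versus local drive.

Raised divalent cations increase spike threshold, while raising calcium and magnesium together roughly preserves transmitter release. Strong direct inputs still work, but pathways that need an intervening neuron to fire near the pipette tend to drop out. Ascending axons originate outside the treated area, so their drive should largely persist.

Could the recorded cell simply be less excitable? That should hit weak, near-threshold responses proportionally hardest, whereas these hold steady and only loud responses fall. Simple threshold elevation therefore fits poorly. Recovery argues against damage or losing the unit, and the inactive control solution excludes pressure and volume effects.

Spike counts are nonlinear, and local excitation and inhibition are both reduced, so the one-third drop measures a net effect on firing rather than a fraction of synaptic input. The remaining response is operationally defined as monosynaptic.

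The result would support ascending input being largely sufficient near threshold, with local polysynaptic circuits recruited at higher levels to add net excitation, steepening or extending the rate-level function.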